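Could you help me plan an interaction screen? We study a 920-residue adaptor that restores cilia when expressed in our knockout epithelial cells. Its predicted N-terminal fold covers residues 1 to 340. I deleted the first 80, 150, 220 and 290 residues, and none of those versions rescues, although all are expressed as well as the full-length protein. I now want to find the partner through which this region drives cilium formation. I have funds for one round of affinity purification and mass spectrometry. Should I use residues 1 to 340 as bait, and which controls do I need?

A protein carrying part of a folded region can be inactive even when the same protein works with that region entirely removed. The remnant may misfold, misdirect the protein or inhibit what remains, all at normal abundance. Each of your constructs retains part of the fold, so all four could have failed for that reason. Residues 341 to 920 might support cilia alone, which would change your choice of bait. Settle that before paying for the screen.

1. Check the boundary against the structure prediction and an alignment of orthologs.
2. Make complete deletions, ending near residues 340, 350 and 360 without entering the next fold. This is the decisive step. Also express the N-terminal region by itself.
3. Score the fraction of ciliated cells alongside full-length and empty-vector controls, counting enough cells to detect weak rescue. Calculate 100 × (construct − vector) / (full length − vector), and plot it against deletion endpoint, including your existing series.
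4. Check abundance and localization, but score every construct. A protein that looks mislocalized may still function.
5. Confirm any recovery in independently derived lines. You can also coexpress the inactive versions with wild type. Inhibition would suggest a dominant-negative product, although no inhibition would leave open that a remnant disables only its own molecule.

If a complete deletion rescues, the region is dispensable in these cells, and you should report any loss of efficiency. It could still matter in an animal. Use the working remainder and the full-length protein as baits, with a tag-only control.

If all complete deletions fail despite normal abundance, and especially if they retain binding to a known partner, your proposed bait is reasonable. Look for a short alanine substitution at conserved positions that blocks full-length rescue, then compare normal bait, substituted bait and tag alone.

How often recovery happens is unknown, so only these constructs can tell you which screen to run.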